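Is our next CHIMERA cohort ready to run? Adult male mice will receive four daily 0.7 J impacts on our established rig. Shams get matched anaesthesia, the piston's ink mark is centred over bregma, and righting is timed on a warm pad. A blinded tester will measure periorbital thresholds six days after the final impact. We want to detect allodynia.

Best answer: You're relying on a familiar dose to reproduce a specific outcome, which can fail if the dose lands in a different place. In this model, impacts about 5 mm ahead of bregma delay righting as usual yet leave facial thresholds near sham, so an apparently faithful replication can miss the phenotype.

That failure requires contact away from the effective site, and your ink mark is over bregma. Your animals, energy, impact count and testing day also match the conditions under which a clear threshold drop is expected. Run the cohort as written, and compare the injured mice with their shams on day six.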